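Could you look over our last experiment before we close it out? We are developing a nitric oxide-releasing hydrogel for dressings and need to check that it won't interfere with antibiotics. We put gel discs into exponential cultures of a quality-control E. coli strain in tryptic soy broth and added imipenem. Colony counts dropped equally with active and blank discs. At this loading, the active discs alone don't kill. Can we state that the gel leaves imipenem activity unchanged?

So far, that holds only for tryptic soy broth. Rich media seem to let E. coli keep the proton motive force that supports killing, even when NO inhibits respiration.

1. Above all, test identical discs on exponential cells grown in minimal salts with 0.4% glucose. Run broth in parallel, matching density and shaking.

2. Use blank and active discs, each with and without imipenem. Confirm good killing with blanks. From final/initial CFU, calculate log10(active-disc survival / blank-disc survival) under imipenem.

3. Add a nonlethal uncoupler control, around 50 µM CCCP, with and without antibiotic. It should protect.

4. After 15 minutes with discs, read 1 µM DiSC3(5) in buffer with amino acids or glucose to match the medium. Judge the fluorescence rise against untreated and depolarized cells.

Stronger depolarization and protection in glucose indicate interference that depends on the medium. Protection by CCCP only suggests insufficient depolarization, so check NO release and detoxification. The supporting evidence is limited and comes from a soluble donor, so track growth and gel output in both media.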